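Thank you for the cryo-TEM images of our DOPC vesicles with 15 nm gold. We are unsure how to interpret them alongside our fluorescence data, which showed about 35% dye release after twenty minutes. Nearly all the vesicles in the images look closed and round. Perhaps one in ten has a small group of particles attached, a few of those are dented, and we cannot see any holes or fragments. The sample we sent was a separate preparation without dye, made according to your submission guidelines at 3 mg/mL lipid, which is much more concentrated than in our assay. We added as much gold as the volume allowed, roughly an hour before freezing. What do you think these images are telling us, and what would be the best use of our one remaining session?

The images suggest that gold binds and locally bends the membrane without widespread rupture. That is compatible with 35% release, since small or transient defects are rarely visible by cryo-TEM. However, the imaged sample probably had far less gold per vesicle. At 3 mg/mL, 100 nm vesicles are roughly 45 nM, whereas 15 nm gold at OD 1 is only about 2.5 nM, so most vesicles may simply have had no particle to bind.

Check whether the buffers differed, too. Citrate-stabilised gold can make DOPC leak in NaCl, yet bind and bend it with negligible leakage in low salt. If you assayed in saline, repeat with osmotically matched sucrose before the session, since a salt-only blank cannot show whether release needs both gold and salt.

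I would use the last session to image a sample whose leakage you have measured:

1. Calculate the gold-to-vesicle ratio in both experiments. Approach the assay ratio by lowering lipid to about 0.5 to 1 mg/mL and gently concentrating the gold, checking that it stays red.
2. Use one dye-loaded batch in your original assay buffer, and confirm leakage beforehand on diluted aliquots, correcting for any quenching by gold. If the ratio is unreachable, measure leakage at the one you can image.
3. Freeze at twenty minutes, alongside a gold-free control. Repeated sample application helps if vesicles are sparse.
4. Score a few hundred vesicles per sample for attached particles, dents and breaks, using tilted views to confirm contact.

Widespread binding on intact vesicles would favour transient leakage. If only a tenth carry gold at 35% release, suspect brief contacts or something soluble, which you can check beforehand by assaying the gold's supernatant.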